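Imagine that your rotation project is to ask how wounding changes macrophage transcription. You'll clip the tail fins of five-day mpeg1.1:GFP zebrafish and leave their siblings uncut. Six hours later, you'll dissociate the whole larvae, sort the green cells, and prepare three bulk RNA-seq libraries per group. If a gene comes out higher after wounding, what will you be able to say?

Only that it's higher in the green pool. That pool contains macrophages, but also cells with neutrophil, metaphocyte, dendritic-like and NK-like markers, and some expressing skin and collagen genes. Should wounding add neutrophils to your tube, their transcripts rise without a single macrophage changing.

Why are those cells there? The immune ones have *mpeg1.1* RNA, so they probably make GFP. Some cells might ride along in doublets. You needn't solve that to act.

Before you make libraries, put cut and uncut samples on slides and do HCR in situ hybridization. Give *mfap4*, your macrophage marker, one color. Give *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* the other. Test the probes in intact larvae, and leave one slide unprobed. Now, what fraction shows *mfap4* and nothing else? Pick your pass mark beforehand, perhaps ninety-five percent.

If either group falls short, try breeding in red *mfap4* and sorting double positives. I can't promise you better purity, or that you'll keep every subset, so recount and see whether macrophages remain among the green-only cells. Then sequence in bulk if you pass, and go single-cell if you don't.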